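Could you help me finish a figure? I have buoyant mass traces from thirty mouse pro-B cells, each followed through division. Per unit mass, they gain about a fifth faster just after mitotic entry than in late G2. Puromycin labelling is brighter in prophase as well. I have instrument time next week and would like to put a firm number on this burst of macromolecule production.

Normally one would take the slope as production and the labelling as confirmation, but mitotic swelling, possibly through ion uptake, can add mass alongside a real translation increase. Spend next week comparing vehicle with 10 µM EIPA, a swelling inhibitor, present from one to four hours before mitosis onward. Support for this control is limited, so check that your cells stop swelling and still grow in G2. Repeat the labelling with and without drug. Provided translation holds steady, quote the treated mitotic-to-G2 rate ratio, and attribute the gap from vehicle to swelling. Reduced translation would leave the question open.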